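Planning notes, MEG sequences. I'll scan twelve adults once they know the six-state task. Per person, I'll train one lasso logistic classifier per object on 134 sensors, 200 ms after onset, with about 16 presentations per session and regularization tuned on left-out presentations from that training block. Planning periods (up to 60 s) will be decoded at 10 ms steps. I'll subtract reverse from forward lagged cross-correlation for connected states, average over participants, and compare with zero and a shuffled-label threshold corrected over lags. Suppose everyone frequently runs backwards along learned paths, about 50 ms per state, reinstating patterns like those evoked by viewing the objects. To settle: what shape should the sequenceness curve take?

Each classifier responds to how closely the momentary sensor pattern resembles the one evoked by its object. Sequenceness then asks whether evidence for one state tends to precede evidence for a connected state more in one direction than the other. If people run backwards with reinstated visual patterns, a state's predecessor should light up about 50 ms after it, raising the reverse correlation at that lag.

Could I manufacture that by picking a favourable regularization strength? That would require choosing it by its effect on the planning data. Here it is tuned on left-out object presentations, which carry no information about sequence direction during planning, so I can dismiss that. The small training set makes decoding noisy, which should shrink the effect without reversing it.

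What else could produce lagged correlation? The classifiers share sensors, and both slow drift and alpha rhythms make their outputs covary. Much of this is symmetric in time and cancels in the subtraction. A travelling rhythm could leave an asymmetry, but to mimic the group result it would have to line up with the task's transitions across people, and better than with shuffled ones. That seems unlikely, particularly if object assignments vary between participants. With no replay at all, I would expect a curve wandering around zero, perhaps with a slight ripple, inside the corrected threshold.

So I expect a negative trough centred near 50 ms, since I am computing forward minus reverse. The curve should start near zero at the shortest lags, dip over roughly 30 to 70 ms, and return towards zero at longer lags. Smaller features near 100 ms are possible, depending on how two-step paths map onto the task's connections. With frequent replay in everyone, the main trough will probably cross the negative shuffled-label threshold, and I would read it as reverse sequences at about 50 ms per state.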